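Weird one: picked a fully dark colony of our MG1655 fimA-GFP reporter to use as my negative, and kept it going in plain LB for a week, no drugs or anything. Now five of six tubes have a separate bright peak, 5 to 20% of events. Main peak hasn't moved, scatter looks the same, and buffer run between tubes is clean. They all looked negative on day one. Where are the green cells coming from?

They're almost certainly descendants of your dark colony that have switched fimA on. The fimA promoter sits on an invertible element, fimS, which FimB flips in both directions and FimE mostly flips off. A dark colony is therefore only temporarily off. Switching on happens at up to about one cell in a thousand per generation, giving a separate bright peak while the main one stays put. Static growth favors fimbriated cells, so poor aeration would help explain reaching 20%.

To confirm, streak a mixed tube, regrow a few bright and dark colonies, and follow them by flow. Bright ones should quickly produce dark cells, and dark ones should slowly produce bright cells. For a same-day answer, run orientation-specific PCRs with one primer inside fimS and one outside, anchored in gfp if the reporter is a second copy. The on product should be stronger in the green tubes. I'd only suspect carryover of another GFP strain if bright isolates stay uniformly bright.

For your negative, use MG1655 without GFP. If you need a matched off control, lock the switch by deleting both fimB and fimE, then verify the clone's orientation. Start experiments from frozen stock, keep shaking and passage number consistent, and measure the starting on fraction each time. Freeze one of those mixed tubes too, since it makes a handy gating control.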